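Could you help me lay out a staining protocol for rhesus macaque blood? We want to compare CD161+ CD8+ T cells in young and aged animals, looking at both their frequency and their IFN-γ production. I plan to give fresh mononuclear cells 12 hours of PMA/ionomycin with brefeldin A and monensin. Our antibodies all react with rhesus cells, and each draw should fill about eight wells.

Spend your first wells on deciding when to add anti-CD161. In human blood CD8+ T cells, this treatment reduces the proportion with detectable surface CD161, so a routine stain could undercount in macaques too.

Prepare stimulated and unstimulated cells from one animal and halve each. Give one half anti-CD161 before fixation, and give it to the other after permeabilization and Fc blocking, alongside anti-IFN-γ. Check viability and gate with fluorescence-minus-one controls. Also follow a population that normally lacks CD161, because those controls cannot reveal nonspecific binding.

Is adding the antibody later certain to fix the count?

No. The gain has only slight support, from fresh human cells in treated HIV infection, and the added positives may not be the cells that lost signal.

Let the stimulated versus unstimulated difference within each order decide. With no surface loss, stay with surface staining. If there is a loss, and late staining recovers signal and reduces it with clean negatives, adopt that order and report combined surface and intracellular CD161. If background climbs or the difference is no smaller, compare your age groups on CD161 measured before stimulation.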